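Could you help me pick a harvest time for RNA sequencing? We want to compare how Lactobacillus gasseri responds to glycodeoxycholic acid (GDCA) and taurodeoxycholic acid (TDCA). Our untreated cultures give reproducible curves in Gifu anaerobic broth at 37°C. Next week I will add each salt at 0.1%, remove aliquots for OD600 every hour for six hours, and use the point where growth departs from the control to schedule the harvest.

Reduce GDCA to 0.05% before collecting those curves. At 0.1%, it can gradually solidify cultures in this broth, so an apparent departure could reflect failed sampling. TDCA stays workable at 0.1% despite the shared deoxycholate core, but your direct comparison calls for both at about 1 mM, roughly 0.05%.

Evidence for the gelling is limited, so first tilt and pipette tubes with and without cells hourly for six hours. Lower the dose and repeat if any thicken. Then harvest at the earliest reproducible departure in blank-corrected curves from freely flowing cultures.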